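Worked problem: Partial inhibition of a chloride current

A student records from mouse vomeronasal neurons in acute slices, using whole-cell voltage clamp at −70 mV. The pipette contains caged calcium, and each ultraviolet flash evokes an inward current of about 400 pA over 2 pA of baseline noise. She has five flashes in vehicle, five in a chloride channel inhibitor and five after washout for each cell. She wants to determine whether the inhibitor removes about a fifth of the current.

Fractional block becomes hard to measure when the control response is barely larger than the noise. In these neurons, that happens with dilute urine, which evokes only a few picoamperes. The remedy there is to screen for apical cells that respond to 10 nM estradiol disulfate (E1050), which can give roughly 500 pA.

Here, however, released calcium opens the channels directly, and the response is already 400 pA. A fifth of it is 80 pA, forty times the noise. Searching for rare steroid responders would cost time and add upstream steps at which the inhibitor might act. The student should analyse the recordings she has.

She subtracts the baseline from each peak, averages the peaks within each condition and calculates 1 − I(inhibitor)/I(vehicle) for each neuron. The vehicle flashes show how repeatable the response is, and recovery after washout helps separate inhibition from rundown or depletion of the cage. She then reports the mean block and its confidence interval, counting each cell once and accounting for cells that share an animal.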